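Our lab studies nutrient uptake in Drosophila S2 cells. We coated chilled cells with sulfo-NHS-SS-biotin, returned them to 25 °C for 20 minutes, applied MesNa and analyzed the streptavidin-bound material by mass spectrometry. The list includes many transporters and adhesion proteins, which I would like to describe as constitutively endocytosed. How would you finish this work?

Reporting that list now could present stationary proteins as cargo. Any exterior biotin that escapes reduction binds the beads just as internalized biotin does. Labs get mixed results even in mammalian cells, so you need values for your own flies' cell line.

1. Prepare three labeled samples: unstripped, stripped without warming, and warmed then stripped. Fix, permeabilize and measure fluorescent streptavidin staining by flow cytometry.
2. Express the signals as fractions of the unstripped total. The cold sample gives r, and the warmed sample minus r estimates f. Calculate the false share as r(1 − f) / [f + r(1 − f)]. Slowly internalized proteins suffer most.
3. If the share could change your conclusions, incubate stripped, quenched, intact cells with 25–50 µg/mL free streptavidin for 30 minutes at 0–4 °C. Support for this step is limited, so titrate until cold controls resemble unlabeled cells while warmed cells keep their internal signal.
4. Wash five times before lysing, since carryover would mask real cargo.
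5. Take an identically treated cold control through mass spectrometry, deduct its area for every peptide and distrust proteins that barely exceed it.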